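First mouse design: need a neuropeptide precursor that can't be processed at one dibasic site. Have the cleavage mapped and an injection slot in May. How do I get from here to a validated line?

I'd electroporate C57BL/6 zygotes with Cas9 protein, a guide cutting within 10 bases of the site, and a donor oligo of about 120 to 150 bases carrying a silent change that prevents recutting.

First, test two or three substitutions in AtT-20 cells, confirming blocked cleavage with normal regulated secretion and neighboring peptides. Include a single glutamine at the residue just before the cut, and prefer it if it blocks your site, since changing both residues may cost function that cell assays miss. Avoid swapping lysine and arginine, which can remain cleavable, and remember that blocking cleavage can also prevent upstream amidation. Confirm animal approvals and reagent deadlines with your core now.

Sequence founders, breed two independently, and verify their offspring by long-range sequencing and copy number. Backcross twice, then intercross. Compare homozygotes with wild-type littermates for splicing, precursor abundance and tissue peptides by mass spectrometry, ideally including a null to recognize simple loss of function. Allow about a year.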